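Two hours of concanamycin B changes the number of fluorescent autophagy spots even in amoebae that cannot do autophagy. The drug is supposed only to stop the spots being digested, but possibly disturbs other processes, so users shorten the exposure and accept incomplete inhibition. My note from this reading is that a treatment strong enough to look convincing may be measuring two things.

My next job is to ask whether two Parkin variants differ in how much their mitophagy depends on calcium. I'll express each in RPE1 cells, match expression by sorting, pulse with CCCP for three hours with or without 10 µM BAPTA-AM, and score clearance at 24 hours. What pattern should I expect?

I'm also relying on one strong treatment, which could pull a second process into the result. BAPTA-AM corresponds to concanamycin, and its unwanted reach is into general autophagy, which it can suppress at 10 µM. Both variants need that pathway, so I expect both to look heavily calcium-dependent, possibly hiding a real difference.

An autophagy-deficient control won't help me, since it would retain mitochondria anyway. I need to measure flux and adjust concentration. In each line I'll run vehicle, 2.5, 5 and 10 µM, with and without CCCP, and measure how much LC3-II accumulates with 200 nM bafilomycin A1 over two hours. My provisional choice is 5 µM, which inhibits clearance in Parkin-expressing RPE1 cells without detectably reducing flux. I'll use it only if accumulation stays near vehicle in both lines.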